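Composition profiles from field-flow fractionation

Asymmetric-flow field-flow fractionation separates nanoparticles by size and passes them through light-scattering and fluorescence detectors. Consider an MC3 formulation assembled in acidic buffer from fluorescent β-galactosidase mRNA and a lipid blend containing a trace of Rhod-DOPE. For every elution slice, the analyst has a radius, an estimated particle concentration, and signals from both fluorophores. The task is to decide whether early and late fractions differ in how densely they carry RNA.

Interpretation begins with establishing what the lipid signal represents. A shell marker would make RNA/dye rise in proportion to radius at constant loading, so a level trace might suggest RNA-poor late fractions. Rhod-DOPE incorporated during assembly, however, tracks particle volume, and a level trace is just what constant loading produces. Being anionic, the dye is thought to condense into the core with the temporarily cationic lipid, much as RNA does.

To test this, divide each slice's fluorescence by its particle concentration, then plot the logarithm against log radius. The gradient is about 3 for a volume marker and 2 for an area marker. With gradients a for RNA and b for dye, the ratio changes between slices by (r₂/r₁)^(a−b). Slices average over loaded and empty particles, and concentration estimates are sensitive to radius errors, so small departures mean little.

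Fractionate a preparation with labelled PEG-lipid as the area control. This matters because the mechanism is unproven and the evidence is confined to MC3. The expectation does not extend to other dyes, post-formulation staining or hollow liposomes.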